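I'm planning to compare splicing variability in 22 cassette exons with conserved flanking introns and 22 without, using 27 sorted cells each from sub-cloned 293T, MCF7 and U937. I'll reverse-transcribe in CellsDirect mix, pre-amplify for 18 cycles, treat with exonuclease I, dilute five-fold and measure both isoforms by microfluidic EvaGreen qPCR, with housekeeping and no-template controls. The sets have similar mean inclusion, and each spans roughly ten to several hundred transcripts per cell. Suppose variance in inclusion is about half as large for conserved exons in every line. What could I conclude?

My first thought is that qPCR ratios were developed on bulk RNA, where templates are so plentiful that sampling hardly matters. Single cells lack that property. With ten captured transcripts and 50% inclusion, sampling alone gives a variance of 0.025, against 0.0025 with a hundred. Incomplete reverse transcription could therefore supply much of the scatter for my scarcer transcripts, and housekeeping and no-template controls wouldn't reveal it.

But could it create the difference between groups? That noise depends on molecule number and inclusion, which are similar in my sets. To halve the variance, conserved exons would need roughly twice the effective counts throughout, or inclusion values much nearer the extremes. Nothing suggests that, and the assay reads spliced RNA without the introns that define the groups. Shared noise would tend to pull the variance ratio towards one.

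I also wonder whether dilution into nanolitre chambers loses the signal. Eighteen cycles give up to about 260,000 copies per cDNA, leaving roughly ten or more per chamber for each starting molecule. That adds less noise than the initial capture, and affects both groups alike.

I would conclude that conserved flanking introns are associated with more uniform inclusion between cells in all three lines, with about half the measured variance. Plotting variance against abundance and mean inclusion would show the comparison clearly. I couldn't claim that conservation causes the precision, or that the absolute variances are wholly biological, and the underlying biological contrast may be somewhat greater than twofold.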